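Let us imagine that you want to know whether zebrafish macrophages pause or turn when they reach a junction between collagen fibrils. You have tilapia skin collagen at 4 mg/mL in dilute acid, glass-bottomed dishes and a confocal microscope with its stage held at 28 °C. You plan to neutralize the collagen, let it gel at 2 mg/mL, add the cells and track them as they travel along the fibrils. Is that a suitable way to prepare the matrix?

Yes, it is. Some of you will remember that this collagen can also be set while still acidic, using the crosslinkers EDC and NHS, and that the standard recipe serves poorly there. If you want a ladder of stiffnesses by that route, you hold NHS at a tenth of the EDC, since half as much or an equal amount gives you a shorter ladder with uneven rungs.

But look at what we are asking of these macrophages. They have to travel along fibrils and meet junctions. Direct crosslinking of the acidic solution gives a gel with no detectable fibrils, so you would lose the very thing you came to watch. Ordinary neutralization lets the molecules assemble into distinct fibrils.

So, first, put the collagen, tubes and solutions on ice, which keeps assembly from starting while you pipette. For each milliliter of gel, take 500 microliters of stock and add 100 microliters of tenfold PBS. Add dilute sodium hydroxide a little at a time until the pH is about 7.4, and make up the volume with cold sterile water. Mix gently, because bubbles will spoil your images.

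Next, spread the mixture over the glass and move the dishes to a humid chamber at 28 °C. Leave them undisturbed until the gel has set, then cover it with culture medium and let it equilibrate.

Before you add cells, look at one dish by confocal reflection and find a field where you can resolve fibrils and their crossings. Now seed the macrophages sparsely, let them settle, and record cells and fibrils together, scoring each pause and turn.

Concentration, pH and setting temperature all affect the network, so keep them the same from dish to dish. For this experiment, we neutralize the collagen just as planned.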